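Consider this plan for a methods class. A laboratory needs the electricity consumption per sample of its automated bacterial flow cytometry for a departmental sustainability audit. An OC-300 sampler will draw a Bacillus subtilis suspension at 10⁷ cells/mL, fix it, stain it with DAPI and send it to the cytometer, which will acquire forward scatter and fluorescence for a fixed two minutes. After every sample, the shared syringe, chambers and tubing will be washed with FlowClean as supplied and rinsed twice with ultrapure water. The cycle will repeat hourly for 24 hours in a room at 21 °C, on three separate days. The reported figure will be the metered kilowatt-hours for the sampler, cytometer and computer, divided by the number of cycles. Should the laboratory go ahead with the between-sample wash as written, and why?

We are measuring kilowatt-hours per cycle, so the wash can spoil the result only by changing how much power the equipment draws, how long it runs or how many cycles it completes.

We might first worry that residual FlowClean could damage the Bacillus cells or alter DAPI fluorescence, or that cells could carry over between samples. Those effects could matter if we were reporting counts or DNA content. Here, though, acquisition lasts two minutes whatever the signal looks like, and the lasers, pumps and computer should draw practically the same power for dim cells as for bright ones. Had acquisition stopped at a set number of events, cell loss could have lengthened it, but the fixed time closes that route.

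Could fouling interrupt the runs? A suspension of 10⁷ cells/mL is dilute. Assuming 2 µm³ per cell, the cells occupy 10⁷ × 2/10¹², or 0.002%, of the volume, and several times that would still be negligible. With cleaning and two water rinses after every sample, we have little reason to expect a blockage.

Does the wash inflate the figure? It uses some electricity, but it is part of processing each sample, so that electricity belongs in the audit. Trimming it would mean measuring a different procedure. Idle consumption between hourly samples likewise belongs to this operating schedule. Making the cleaner and ultrapure water takes energy elsewhere, but the reported figure is explicitly for the three metered devices, and three separate days at the same room temperature will show how repeatable it is.

So yes, we should go ahead with the wash as written. We can be highly confident that it will give a representative electricity figure for this hourly workflow.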